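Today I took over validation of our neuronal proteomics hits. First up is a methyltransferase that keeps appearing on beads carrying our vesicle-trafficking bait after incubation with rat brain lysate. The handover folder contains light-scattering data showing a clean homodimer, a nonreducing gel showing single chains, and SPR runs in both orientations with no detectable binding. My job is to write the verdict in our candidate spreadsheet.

Data like these can arise when beads collect free subunits from lysate, while the purified protein has paired up and buried the bait's site. An ordinary false hit would look identical, and reversing the SPR cannot distinguish them.

So I need a monomer surface. I'll lightly amine-couple a sparse layer of methyltransferase, leaving most partner subunits unattached, and log its response. Then comes a 30–60 second pulse of 10 mM glycine at pH 3, edging toward pH 2 if required. Back in running buffer, I want a plateau at half the logged value. Only then is it worth rerunning bait across 0.05–25 µM.

I'll enter "binds monomer" if the response grows with dose, unrelated analytes don't bind, and bait ignores an acid-pulsed control protein. I'll enter "rejected" if the signal halves and bait still does nothing. If I can't confirm the split, or the subunit unfolds for good, the entry stays open.

This explanation has little precedent, so those controls matter. I won't claim native folding or relevance in neurons from a sensorgram.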